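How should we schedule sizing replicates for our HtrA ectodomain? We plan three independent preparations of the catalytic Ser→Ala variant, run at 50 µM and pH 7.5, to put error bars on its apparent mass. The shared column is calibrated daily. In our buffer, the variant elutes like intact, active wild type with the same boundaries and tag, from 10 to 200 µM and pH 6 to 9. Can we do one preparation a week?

Best answer: Column drift is the obvious concern over three weeks, but daily calibration covers it.

The other thing I looked at is that you are measuring a disabled protein on behalf of a working one. That misleads when the disabling change also alters the property being measured. With HtrA it can: an ectodomain that is monomeric as wild type can purify mostly as a hexamer once its catalytic serine becomes alanine, for reasons still unknown. Replicates would then just repeat the wrong subunit count, which is why the resting state has to come from the wild type.

For that to hurt you, though, the two proteins must differ in size, and yours agree over a range that includes your concentration and pH. The variant is an acceptable substitute. Make one preparation a week, read each run against that day's calibration, and report the variant's mean apparent mass and spread.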